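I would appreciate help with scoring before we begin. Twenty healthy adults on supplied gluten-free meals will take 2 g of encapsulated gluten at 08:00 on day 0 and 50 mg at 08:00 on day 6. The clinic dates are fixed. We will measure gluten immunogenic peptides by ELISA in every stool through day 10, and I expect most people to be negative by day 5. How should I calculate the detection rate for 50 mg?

Excretion after 2 g often comes in bursts, and an occasional person turns positive again near day 7 after several clear days. The level can equal what 50 mg gives, so a negative on day 5 will not make later positives attributable to your second capsule.

Homogenise each stool, run at least two aliquots, and time it from both doses. The provisional window for your 2 g runs from 20:00 on day 0 to 08:00 on day 8. That for your 50 mg runs from 20:00 on day 6 to 08:00 on day 9. Sort participants by their stools within the second window.

- Anyone with a positive after 08:00 on day 8 counts as detected. Call their number D.
- Anyone whose positives all come at or before that time is "indeterminate, possible carryover", however many negatives preceded them. Call their number I.
- Anyone whose stools are all negative counts as not detected, since leftover gluten can only add positives.

Report (D + I)/20 and D/20 side by side as the detection rates for 50 mg.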